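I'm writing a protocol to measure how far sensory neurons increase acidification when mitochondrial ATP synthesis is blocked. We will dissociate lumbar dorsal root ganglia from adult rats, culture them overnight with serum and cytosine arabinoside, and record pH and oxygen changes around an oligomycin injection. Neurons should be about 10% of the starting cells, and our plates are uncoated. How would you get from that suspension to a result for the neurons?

You are measuring the combined work of unlike cells, and so far you know only their numbers. Apportioning a total also takes each kind's output, and when that is filled in from reputation, the estimate can be badly wrong.

Here the reputation belongs to glia. If you assume that they are highly glycolytic, you can end up assigning them half the acidification even after allowing for size. That would send you into a purification that adds handling and may strip out the largest neurons. In fact, non-neuronal cells in these overnight cultures can contribute minimally to both acidification and oxygen consumption, probably because each neuron is so much larger. This hasn't been widely tested, so get your own figure.

Spin through 15% bovine serum albumin and plate the mixture straight onto the plastic. Shortly afterwards, wash a set of sister wells repeatedly with medium. Neurons attach weakly and mostly leave, whereas the others hold on. Pilot the timing, and avoid adhesive coatings, which may spoil the separation. Give both sets the same injections next day, then use NeuN and DAPI to check that the washed wells are still well populated. With background subtracted, the non-neuronal share is (washed rate / mixed rate) × (mixed non-neuronal count / washed non-neuronal count). Calculate it for each readout before and after oligomycin. If it is too small to explain the response, write the protocol around the mixed culture.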